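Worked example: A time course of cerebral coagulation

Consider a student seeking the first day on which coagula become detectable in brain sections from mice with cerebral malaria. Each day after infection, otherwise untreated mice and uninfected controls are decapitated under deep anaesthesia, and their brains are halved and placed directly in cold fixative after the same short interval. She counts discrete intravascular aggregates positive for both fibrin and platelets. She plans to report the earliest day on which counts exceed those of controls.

Before interpreting such a series, ask whether collection could have removed the objects being counted. That risk arises when vessels are flushed before fixation, particularly after heparin treatment. Newly formed coagula are often mobile, so perfused tissue may show nothing until deposits become firmly attached.

These brains went straight from the animal into fixative. No flush passed through their vessels, and loose aggregates had the opportunity to be fixed in place. The student can therefore carry out her planned comparison. Her double stain distinguishes aggregates from retained plasma, and the equal collection interval allows the controls to account for clotting after death.

She should set the detection threshold from the uninfected tissue, apply it uniformly, and calculate one count per unit area for each mouse. She then compares infected and control animals day by day, allowing for multiple comparisons, and reports the first excess as the first detection in sections. As in any time course, precision depends on group size and sampling interval. If the opening day is already positive, earlier samples are required.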